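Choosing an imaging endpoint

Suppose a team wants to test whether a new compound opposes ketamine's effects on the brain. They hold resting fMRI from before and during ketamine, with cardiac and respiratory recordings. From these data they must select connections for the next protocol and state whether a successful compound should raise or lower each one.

The endpoint's sign can depend on clean-up. Tissue or physiological regression can leave drug-related artefacts and yield mostly increases, whereas removing noise found by spatial independent component analysis (ICA) can yield mostly decreases.

Before selecting connections, therefore, fit ICA noise, motion and physiological regressors together, then repeat without ICA. Check regressor count by adding phase-randomised versions of the ICA and physiological terms to a model containing tissue signals and motion. An ICA-like outcome there suggests nonspecific signal loss. Prefer endpoints that agree across pipelines, since ICA can also remove neural signal.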